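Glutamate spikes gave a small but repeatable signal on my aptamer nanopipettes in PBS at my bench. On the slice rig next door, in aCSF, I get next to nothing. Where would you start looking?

I'd suspect the aCSF first. Its calcium and magnesium can alter aptamer folding and screen the DNA's charge, erasing a small signal. Test one sensor at your own bench in PBS, then fresh aCSF, then PBS again.

If only aCSF fails, check its pH and try it without the divalents to confirm. Then fill, equilibrate and calibrate in complete, carbogenated aCSF, extending to higher glutamate concentrations. If it stays flat, you may need smaller tips or another aptamer.

If both work, sweep both polarities at the rig, whose sign convention may differ from yours. Read the low-current branch, since changes in the aptamer layer's charge density and permeability tend to cancel on the other.

Then check delivery at the rig, where perfusion dilutes spikes and slices take up glutamate. Perfuse a known concentration without tissue, starting at room temperature because warming can weaken binding. If noise is hiding the response, switch off the pump and heater in turn and check the reference and grounding.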